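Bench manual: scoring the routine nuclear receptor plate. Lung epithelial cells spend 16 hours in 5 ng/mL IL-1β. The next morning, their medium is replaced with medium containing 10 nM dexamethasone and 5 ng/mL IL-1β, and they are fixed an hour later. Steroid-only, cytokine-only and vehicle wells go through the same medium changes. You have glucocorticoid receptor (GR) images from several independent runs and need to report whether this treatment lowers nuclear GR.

Rejecting these plates because of the morning medium change would waste a valid experiment. Such a change can hide inhibition when it removes IL-1β, since the effect appears to need both prior exposure and cytokine during the steroid hour. Here the challenge medium contains IL-1β, so the ordinary comparison is right.

1. Confirm that steroid alone raises nuclear GR above vehicle, because inhibition can only be judged against a working response.
2. Calculate 100 × treated nuclear intensity / steroid-only nuclear intensity within each run. This adjusts for staining brightness between days.
3. Report the mean and confidence interval across runs, because cells sharing a well are not independent replicates.
4. Use about 70% as a rough expectation, since that figure applies to continuous exposure. It has a narrow evidence base, so rely on your own interval for the conclusion.
5. Report cytoplasmic intensity separately and measure total GR, because receptor loss may contribute to a lower nuclear signal.
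6. Confirm a decrease by fractionation and immunoblotting, and test reversal with 1 µg/mL IL-1 receptor antagonist to check specificity.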